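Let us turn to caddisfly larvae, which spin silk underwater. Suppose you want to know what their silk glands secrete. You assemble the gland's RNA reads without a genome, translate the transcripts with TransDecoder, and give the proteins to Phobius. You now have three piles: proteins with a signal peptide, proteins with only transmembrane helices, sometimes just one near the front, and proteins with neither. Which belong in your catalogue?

That lone helix near the front should catch your eye, because nobody has verified where these proteins begin. If TransDecoder starts too early, a real signal peptide gets pushed inward, and Phobius can label it transmembrane. So before you discard that pile, walk upstream from each early helix to the first methionine you meet. Make that residue one, and ask Phobius again. If a signal peptide now appears, the protein provisionally joins your first pile. Check that its relatives start there too, since a real anchor can look cleavable once you shorten it.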